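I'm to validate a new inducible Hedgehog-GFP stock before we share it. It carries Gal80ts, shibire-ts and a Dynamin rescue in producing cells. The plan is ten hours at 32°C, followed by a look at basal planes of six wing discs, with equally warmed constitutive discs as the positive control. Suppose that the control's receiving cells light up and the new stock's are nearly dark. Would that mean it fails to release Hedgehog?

The heat treatment is matched, but only the control has a head start in production. Anything that has been filling for days brings a backlog into a block. Its signal may owe its position to that backlog, or to having more material altogether, so a healthy system starting from nothing needn't resemble it.

Here the backlog is the control's ready-made gradient. By demanding the same appearance from ten hours of synthesis, I could declare a release defect and throw out a good stock.

In fact, dim basal planes are what I should expect. Hedgehog coats basal membranes when the block follows constitutive expression, but when the two start together it appears in puncta, weighted towards the apical side, without the coating.

I'll change the pass criterion to puncta beyond the source, above thresholds set on uninduced siblings. To find them I'll section optically from lumen to base at 0.5 µm intervals, expecting most within about 8 µm of the producing cells. Should the new stock show the control's continuous basal signal, I'll check for expression before the shift.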